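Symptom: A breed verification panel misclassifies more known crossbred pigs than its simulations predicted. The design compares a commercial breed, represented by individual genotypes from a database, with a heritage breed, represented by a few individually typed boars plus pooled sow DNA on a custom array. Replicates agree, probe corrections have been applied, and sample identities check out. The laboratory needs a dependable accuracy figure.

Likely cause: Pooling on just one side can inflate Fst. Measurement noise adds apparent divergence, and uncommon shared alleles may be scored as missing. Simulated crosses then become too easy to recognise. Replication and probe correction do not rule this out.

Check: Genotype the sows from some pools individually, preferably avoiding calibration animals. Compute panel Fst against the commercial breed from each version. The difference estimates the inflation.

Remedy: Adjust the heritage breed, since it is partly pooled, and leave the commercial breed alone. Change frequencies of 0 and 1 to 0.025 and 0.975, refining these limits from the alleles your pools missed. For each frequency f, sample Beta(kf, k(1 − f)) with k = 200, accepting the first value nearer than f to the commercial frequency. Reduce k until panel Fst falls by at least the inflation, then rerun the simulation. Also test herds unused in SNP selection.

Limits: This cautious heuristic has been evaluated only on simulated hybrids and does not yield unbiased frequencies. Compare its predictions with your known crossbreds.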